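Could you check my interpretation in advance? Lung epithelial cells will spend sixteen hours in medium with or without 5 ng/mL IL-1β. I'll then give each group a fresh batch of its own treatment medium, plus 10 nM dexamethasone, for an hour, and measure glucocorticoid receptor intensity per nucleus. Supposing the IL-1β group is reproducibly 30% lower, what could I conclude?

Differences in cell number won't simply scale your signal, since you measure each nucleus individually.

A medium change between conditioning and testing matters more, because even a slowly acquired effect may fade once its trigger goes. With this cytokine, an hour in steroid alone leaves no clear nuclear deficit, for unknown reasons. But that requires the IL-1β to be withdrawn, and your fresh medium still contains it.

You could therefore conclude that continuous IL-1β lowers dexamethasone-driven nuclear receptor. About 30% is the expected drop when overnight exposure carries on through the challenge, whereas neither phase alone has a clear effect. Run it as planned, and report the value as a percentage of steroid alone.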